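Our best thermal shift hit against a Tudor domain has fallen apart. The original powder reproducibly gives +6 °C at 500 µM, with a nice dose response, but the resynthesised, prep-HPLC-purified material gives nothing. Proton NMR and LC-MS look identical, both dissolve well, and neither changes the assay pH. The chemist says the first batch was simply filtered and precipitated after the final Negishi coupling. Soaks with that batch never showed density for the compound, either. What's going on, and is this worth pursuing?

The activity is most likely zinc carried over from the Negishi coupling. The reaction uses stoichiometric zinc, which readily survives filtration and precipitation, especially with nitrogen heterocycles, and is usually invisible to proton NMR and routine LC-MS. Prep HPLC would remove it. At 500 µM compound, just 5 mol% gives 25 µM zinc, enough to bind and stabilise a few micromolar protein with a convincing dose response. That would also explain the empty soaks. Residual palladium is the next candidate, with a potent trace organic impurity a distant third.

One plate should settle it. Run both batches and a DMSO control with and without 1 to 2 mM EDTA, alongside a zinc chloride titration from about 1 to 500 µM. Include the pure compound spiked with zinc, in case the complex is the active species. If EDTA abolishes the shift and zinc alone reproduces it, you have your answer. Should your construct include a structural zinc site, EDTA may destabilise it, so treat the compound solution with Chelex instead and check compound recovery.

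If zinc doesn't reproduce the effect, send the old powder for ICP-MS, including palladium, or treat it with a thiol scavenger resin and retest, since EDTA may not reverse palladium binding. If metals are excluded, fractionate the old batch by HPLC and assay the fractions. It is also worth revisiting your soak data with an anomalous difference map, because zinc gives useful signal at the usual wavelengths near 1 Å. Look beside histidines, cysteines and carboxylates.

I would stop chemistry on this compound, as the clean material is the one to believe. Weak binders can give no thermal shift, so if you have independent support for the scaffold, give the pure batch one test by HSQC or competition with a methylated peptide, and drop it if that is negative. Before promoting your next best hits, rerun them with EDTA, because the same contaminant may be behind several of them.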